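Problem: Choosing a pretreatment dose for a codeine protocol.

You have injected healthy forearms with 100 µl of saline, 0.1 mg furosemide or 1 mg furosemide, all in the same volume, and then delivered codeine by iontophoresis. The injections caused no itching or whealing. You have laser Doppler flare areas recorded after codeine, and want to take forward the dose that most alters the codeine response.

Action: Before ranking doses, scan each injection without codeine, because skin that looks and feels quiet can still flare. Expect around 3 cm² from saline and another 3–4 cm² with 1 mg furosemide, so the top dose could win through its own vasodilation.

For each person and dose, calculate (drug with codeine − saline with codeine) − (drug alone − saline alone). Compare doses on that value, cautiously, since overlapping flares may not add. These sizes rest on limited evidence and reports conflict, so confirm them with your codeine-free scans.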